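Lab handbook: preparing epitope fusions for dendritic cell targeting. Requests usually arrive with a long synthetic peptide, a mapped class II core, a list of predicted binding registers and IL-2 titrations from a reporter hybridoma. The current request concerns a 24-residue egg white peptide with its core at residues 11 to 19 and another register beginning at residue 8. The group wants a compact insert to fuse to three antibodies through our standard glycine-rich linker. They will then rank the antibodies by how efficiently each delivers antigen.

1. **Fix the insert boundary before cloning.** Subtract four from the position of the first core residue, P1. Here the insert starts at residue 7, or P-4. The customary P-2 start retains the conserved backbone contacts but can lose severalfold in potency. A weakened insert could push useful antibodies below detection.

2. **Encode residues 7 to 10 as native sequence.** Do not count the linker as flank. Side chains matter as well as length, so glycines are only a partial substitute. A truncation can remain costly inside a carrier protein.

3. **Leave residue 8 in place.** Deleting this competing anchor may sacrifice more activity than it recovers. Remove it only if testing shows a benefit or the project requires a single register. Slow dissociation of the other register is not enough to show competition.

4. **Leave the core unchanged.** Stronger anchors can improve binding while sharply reducing recognition.

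5. **Check the boundary with free peptides.** Compare the parent with starts at residues 7, 8 and 9, plus a residue 7 start with glycines at 7 and 8. The glycine control separates length from side-chain effects. Hold the C-terminus and terminal chemistry constant so that they cannot explain a difference.

6. **Titrate together and repeat.** Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Approve a shorter insert only if it preserves both EC50 and maximum, since either can suffer. Improved activity after disrupting the other register suggests real competition. This check is needed because support for the P-4 default comes from one allele and mainly one epitope.

7. **Build and rank the fusions.** Use the same approved insert and junctions in all three antibodies, so that differences reflect the carrier. Titrate by molar epitope concentration alongside a nontargeting fusion, then compare EC50 and maximum. Include free peptide to confirm that the cells are responding normally.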